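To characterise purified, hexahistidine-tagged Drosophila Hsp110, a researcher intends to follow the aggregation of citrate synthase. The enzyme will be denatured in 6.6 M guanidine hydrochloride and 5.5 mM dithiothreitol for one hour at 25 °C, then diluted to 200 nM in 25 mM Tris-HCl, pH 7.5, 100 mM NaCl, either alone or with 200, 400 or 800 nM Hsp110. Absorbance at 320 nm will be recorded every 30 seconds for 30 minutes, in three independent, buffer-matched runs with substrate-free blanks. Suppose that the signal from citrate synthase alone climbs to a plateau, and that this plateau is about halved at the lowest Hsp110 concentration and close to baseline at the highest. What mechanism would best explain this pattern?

On dilution from guanidine, unfolded citrate synthase exposes hydrophobic surfaces and assembles into particles that scatter light. The rising apparent absorbance at 320 nm follows that assembly, so a lower plateau means that less protein has entered large aggregates.

One possible alternative is a nonspecific effect of adding the protein preparation. Buffer matching accounts for glycerol, salt and residual denaturant, while the substrate-free blanks account for scattering by Hsp110 itself. At 800 nM, Hsp110 amounts to only about 0.07 mg/mL, far too little for crowding or general solvent effects. An inert protein would be unlikely to abolish aggregation at a fourfold molar excess, and a contaminating bacterial chaperone at a few percent would be too scarce to do so.

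Another possibility is that Hsp110 actively refolds the enzyme or dissolves its aggregates. However, the mixture contains neither ATP nor the Hsp70 and J-domain partners with which Hsp110 supports those reactions. Its nucleotide-exchange activity likewise has nothing to act on. The dependence on roughly stoichiometric amounts instead fits capture of the substrate by binding.

The best explanation is therefore ATP-independent holdase activity. Hsp110 binds exposed hydrophobic regions of non-native citrate synthase, competing with self-association and keeping the enzyme in small, soluble complexes that scatter little light. An equimolar amount gives partial protection, and a fourfold excess captures nearly all the aggregation-prone material. Because scattering also depends on particle size, the halved plateau does not establish an exact binding stoichiometry, and protection does not imply that enzyme activity has been restored.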